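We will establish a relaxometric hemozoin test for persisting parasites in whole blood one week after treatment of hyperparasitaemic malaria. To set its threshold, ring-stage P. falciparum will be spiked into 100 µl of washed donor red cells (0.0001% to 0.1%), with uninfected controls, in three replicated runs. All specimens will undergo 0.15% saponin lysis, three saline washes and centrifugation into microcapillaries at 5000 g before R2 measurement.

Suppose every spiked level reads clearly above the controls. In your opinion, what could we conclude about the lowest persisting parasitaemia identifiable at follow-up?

The threshold transfers to patients only if pelleted hemozoin represents current parasites in both kinds of specimen. Saponin releases haemoglobin, saline washes remove soluble material, and centrifugation concentrates whatever is dense and insoluble. Plasma is therefore largely washed away, and ordinary white cells and platelets carry little paramagnetic material. Their absence from the standards should, by itself, cause only a modest difference in lysis or background.

White cells after hyperparasitaemic malaria are different, because they have ingested pigment released by a very large parasite burden. Pigmented neutrophils disappear within days, but pigmented monocytes commonly remain at one week. Whether saponin leaves these cells intact or permeabilises them, it does not dissolve their hemozoin. The washes retain it, and the final spin packs it into the capillary, where it raises R2 just as parasite pigment does. Surviving gametocytes can add more without indicating persistent asexual infection.

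The likely size of this background is decisive. A parasitaemia of 0.0001% is about five rings per microlitre of blood, each containing very little pigment. As a rough estimate, if 1% to 10% of 500 monocytes per microlitre are pigmented, and each holds the equivalent of 100 rings, they contribute 500 to 5,000 ring equivalents per microlitre. That resembles 0.01% to 0.1% parasitaemia with no living parasites present. Even a tenfold smaller burden would swamp the lowest standard, and uninfected donor controls cannot reveal it.

The experiment would show detection down to 0.0001% in clean donor red cells, but it would establish no lowest identifiable parasitaemia at follow-up. Its threshold would probably label many cured patients positive, and the real limit is likely to be much higher and to vary between patients. The threshold should instead come from day-seven blood of comparable patients with clearance confirmed by microscopy and molecular testing, with rings spiked into that blood. Leukocyte depletion before lysis should be tested, and gametocytes assessed separately.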